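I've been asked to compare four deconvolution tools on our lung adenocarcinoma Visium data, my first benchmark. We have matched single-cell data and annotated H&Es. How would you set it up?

I'd score the tools on simulated spots, where you know the composition, and on your real sections, where the H&E provides an independent check. If the four aren't already chosen, cell2location, RCTD, CARD and SPOTlight make a reasonable spread. Add non-negative least squares as a baseline, and fix your metrics before seeing results.

Build one reference with about 10 to 15 cell types, ideally with at least 100 cells each, after removing doublets. Check malignant labels with inferred copy number, since tumour and alveolar type 2 cells are easily confused. Give every tool the same raw counts and spots, with its recommended preprocessing and equal tuning effort. Use full mode for RCTD, and estimate cell2location's cells per spot from your H&E nuclei. Convert all outputs to proportions.

For the simulations, split the single-cell data by patient, making spots from some patients and the reference from the others to avoid leakage. Mix roughly 5 to 15 cells into each of 5,000 spots and downsample to your Visium depth. Report RMSE and correlation per cell type, plus false calls when a type is absent. With few patients, hold out one at a time. Expect flattering scores, because simulations miss platform differences.

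On the real sections, use the full matched reference, collapse predictions to the annotated classes, such as tumour, stroma and lymphoid, and calculate average precision per section. Compare tools across patients, since neighbouring spots aren't independent.

Outlines can miss whole dense infiltrates as well as scattered cells, penalising a tool that finds them. Before ranking, pool unmarked spots that any tool calls strongly lymphoid, including on sections with none outlined. Have a second pathologist grade about 100 crops blind, shuffling these with outlined and random spots. Score with both the original and reviewed labels, and call the comparison unresolved if the ranking changes. If you have adjacent sections, staining for pan-cytokeratin, CD3, CD20 and CD68 gives a stronger test.

Take one section through all four tools first, which will expose most formatting and memory problems, and arrange a GPU for cell2location. Then run everything, using three seeds for stochastic methods and recording versions and runtime. If two finish close together, choose the one that handles your key cell types better.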